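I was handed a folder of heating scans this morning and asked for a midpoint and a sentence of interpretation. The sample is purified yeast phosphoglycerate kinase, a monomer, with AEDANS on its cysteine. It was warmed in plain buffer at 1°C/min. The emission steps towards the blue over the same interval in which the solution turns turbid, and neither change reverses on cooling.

The natural first move is to fit a sigmoid and call this burial in denatured, aggregated protein. I would hesitate if the dye were on one subunit of a noncovalent complex, where release alone can shift emission blue. This enzyme is a monomer on its own, so nothing can be released, and I will carry on.

I will normalize I450/I535 between its baselines, fit the sigmoid and quote an apparent midpoint with the heating rate. My sentence will say that the dye probably becomes buried as the enzyme denatures and aggregates.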